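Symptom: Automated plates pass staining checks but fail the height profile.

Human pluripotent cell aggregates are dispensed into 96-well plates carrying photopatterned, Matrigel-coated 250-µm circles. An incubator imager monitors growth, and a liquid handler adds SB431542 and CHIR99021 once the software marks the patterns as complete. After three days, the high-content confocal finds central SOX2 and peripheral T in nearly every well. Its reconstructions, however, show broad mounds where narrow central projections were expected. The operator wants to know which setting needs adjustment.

Likely cause: The dosing trigger fires too late. A circle that is confluent when induction begins tends to round up as a whole. Confinement usually still sorts its fates into center and edge, so the staining check passes despite the wrong shape.

Correction: Have the software calculate coverage for each island as cell-covered area divided by island area. Do not use whole-well confluence, which includes the nonadhesive background. Scan on the afternoon after seeding, and trigger dosing when most islands have reached about 0.5 but retain uncovered matrix. Flag wells that are already full, and repeat them with fewer dispensed cells. Deliver 10 µM SB431542 with 3 µM CHIR99021 for three days, exchanging the medium every day. The 250-µm diameter is suitable and can stay.

Verification: Report shape and markers as separate results. A shape pass requires a localized elevation surrounded by a flat base in side view. No exact coverage optimum is established, so assign wells to triggers near 0.5, 0.7 and 0.9, plus a confluent control. Adopt the setting that gives the best protrusion frequency and height on day three.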